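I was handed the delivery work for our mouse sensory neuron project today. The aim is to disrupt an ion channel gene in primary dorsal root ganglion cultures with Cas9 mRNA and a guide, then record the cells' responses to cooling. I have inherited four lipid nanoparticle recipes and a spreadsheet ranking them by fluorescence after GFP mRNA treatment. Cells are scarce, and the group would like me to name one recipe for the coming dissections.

What does the spreadsheet actually tell me? It says these recipes deliver one short RNA. I need a much longer RNA and a little guide to work in the same neuron. With that switch, a recipe that glows several times brighter can end up the poorer editor. The support for this is slim and comes from human neurons, so I can't predict the order in mouse cells or simply favor the dim end.

Testing only the top recipe would save cells, but I would never learn whether I had discarded a better one. I'll keep all four unless one is plainly toxic.

Each gets Cas9 mRNA and the same modified guide, 1:1 by mass. I'll start from 125 ng total RNA per 20,000 cells in 100 µL and include a lower dose, both in triplicate. Since indels build slowly, I'll sequence at two weeks, then compare mean indel fractions within each dose alongside survival. I'll name a recipe once its lead holds with fresh particles and another dissection.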